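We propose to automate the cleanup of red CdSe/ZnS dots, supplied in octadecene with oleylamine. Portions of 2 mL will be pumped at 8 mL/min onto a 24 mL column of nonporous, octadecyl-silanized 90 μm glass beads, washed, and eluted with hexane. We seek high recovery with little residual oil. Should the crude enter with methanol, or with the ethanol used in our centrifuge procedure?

Review. Many readers will fear that dots will be trapped inside the packing, but nonporous beads have no interior to trap them.

More consequential is that a solvent chosen for one means of collection is being considered for another. A centrifuge collects anything large and dense enough, whereas an open bed keeps what clings to it. A liquid that makes excellent pellets can remove the very thing that provides the cling.

On these beads, that thing is the crude's own oil. Helped by oleylamine, it spreads over the hydrophobic surface and holds the dots in a film. Ethanol leaves less oil on the beads and produces agglomerates that do not adhere on their own. Recovery would fall, by an amount that isn't known, and the column might be blamed for having too little capacity.

The proposal should specify methanol, because it is immiscible with the crude and so lets the film form. Define VE as the volume that elutes 99.5% of a dye pulse. Condition and load with methanol, keeping the fluorescent band within three quarters of the bed, and wash with about 2 VE more. Only then use ethanol, the stronger extractant, limiting it to about 0.5 VE before the hexane.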